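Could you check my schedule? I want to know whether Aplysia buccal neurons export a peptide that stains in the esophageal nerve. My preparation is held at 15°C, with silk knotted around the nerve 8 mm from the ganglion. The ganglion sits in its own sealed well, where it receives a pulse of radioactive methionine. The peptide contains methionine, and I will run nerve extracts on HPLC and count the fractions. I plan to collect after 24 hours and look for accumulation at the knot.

Your signal is radioactivity supplied only to the ganglion, so the nerve starts with none. That makes your schedule reasonable.

A longer wait matters when immunostaining of a tied nerve is used to locate cell bodies in a living animal. Antibody detects the peptide already stored on both sides, buildup may never show, and the disconnected side takes about three days to fade. Stored peptide contributes no counts in your assay, and you need no axons to degenerate. Fast transport covers a few centimeters a day, which leaves time for synthesis and an 8 mm journey.

Go ahead and collect at 24 hours. Sample the outer bath to check that the well has not leaked. Cut equal lengths of nerve just before the knot, nearer the ganglion and beyond the knot. Extract each separately, add unlabeled peptide as a standard, and count the fractions that elute with it. A labeled peak concentrated just before the knot, with little beyond it, supports synthesis in the ganglion and export along the nerve.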